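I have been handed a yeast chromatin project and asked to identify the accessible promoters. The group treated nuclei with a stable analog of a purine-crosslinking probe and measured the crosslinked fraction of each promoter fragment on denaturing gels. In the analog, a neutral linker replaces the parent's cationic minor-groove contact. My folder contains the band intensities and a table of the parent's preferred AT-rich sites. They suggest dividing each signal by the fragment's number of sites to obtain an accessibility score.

Each band arises from two things together: how exposed the DNA was and how readily the probe reacts with its sequence. Dividing by the parent's site count corrects for the second only if the analog shares the parent's preferences.

I cannot even assume that it has a weaker version of them. The cationic contact plausibly supported AT binding and also obstructed binding near guanine amino groups. With both effects gone, the scaffold could favor GC sites and barely touch the listed ones. I would then call open AT-rich promoters closed. Support for this kind of reversal is thin, so I need a test on naked DNA before scoring anything.

First, I will design otherwise identical duplexes containing one site apiece, with single and double GC replacements at the central, reacting and flanking positions.

Second, I will put freshly prepared parent and analog through that entire set under conditions as close as possible to the nuclear treatment. The sites the parent refuses are essential, because the proposed score counts them as zero.

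Third, I will set each probe's exposure below saturation on its most reactive duplex. From denaturing gels I will compute X/(X + U), where X and U are the crosslinked and uncrosslinked intensities, and order the sites separately for each probe.

Fourth, I will use heat depurination, piperidine and fragment analysis to find the modified bases, including any single-strand adducts that the crosslink bands miss.

Fifth, I will check that the intact crosslinked duplex gains the predicted mass, while leaving the question of isomers open.

If the site order and modified bases agree, I can use the parent's table. If they differ, I will request analog-treated naked DNA for each promoter and use that as its baseline for accessibility.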